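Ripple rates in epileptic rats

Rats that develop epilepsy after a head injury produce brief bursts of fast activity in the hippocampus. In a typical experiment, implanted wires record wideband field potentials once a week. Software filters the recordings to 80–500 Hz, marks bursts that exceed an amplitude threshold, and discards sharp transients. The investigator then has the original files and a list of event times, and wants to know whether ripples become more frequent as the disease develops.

Each event needs its frequency measured before it counts as a ripple. Short bursts spread energy widely, so strong gamma activity can pass even a steep filter, and transient rejection keeps it because it truly oscillates. Filtering also conceals its real peak.

Compute a Stockwell time-frequency transform on one unfiltered second around each event. At the moment of greatest filtered envelope amplitude, locate the distinct peak between 60 and 500 Hz, having dealt with any 60 Hz hum. Tally peaks under 80 Hz separately as gamma. They could make up a fifth of detections, but establish the share in your own animals.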